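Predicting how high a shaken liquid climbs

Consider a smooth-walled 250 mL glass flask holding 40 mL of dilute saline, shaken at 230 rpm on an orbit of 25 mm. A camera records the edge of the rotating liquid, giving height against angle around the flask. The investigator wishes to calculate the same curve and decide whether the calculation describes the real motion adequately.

Agreement depends strongly on the transition from rounded base to cone, which must be tangent. Given maximum inner radius R, corner radius r and cone angle α from vertical, extend the corner arc through 90° + α. The cone then starts at radius R − r(1 − cos α), a height r(1 + sin α) above the floor.

The simpler construction, a right-angle arc beneath a cone, introduces an abrupt change of slope. Static paraboloid reasoning suggests that its submillimetre displacement is harmless. In a flow calculation, however, it can depress the crest and trailing line by up to roughly 15 mm and add a spurious shoulder level with the junction. An inviscid model of the same shape offers no check, since it shares the defect. Evidence for the error's magnitude is narrow, and computing both geometries will establish it for a given case.

Solve the flow by the volume-of-fluid method, extract the half-filled contour near the wall, and assess its front, crest and tail separately. With a tangent wall, the crest should match or lie within about 3 mm below the measurement. Modest changes in contact angle or surface tension have little influence, and the thin water film need not be resolved.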